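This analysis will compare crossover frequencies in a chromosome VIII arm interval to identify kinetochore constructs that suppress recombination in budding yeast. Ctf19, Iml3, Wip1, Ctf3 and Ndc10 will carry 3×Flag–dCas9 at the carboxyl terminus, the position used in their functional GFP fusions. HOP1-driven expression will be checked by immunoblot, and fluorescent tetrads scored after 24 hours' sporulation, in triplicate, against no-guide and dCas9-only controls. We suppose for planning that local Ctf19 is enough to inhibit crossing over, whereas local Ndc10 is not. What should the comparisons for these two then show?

Let's start with what we count. A crossover between the fluorescent markers changes how the colours are shared among four spores, with a single exchange giving a tetratype. Local suppression therefore means fewer tetratypes and a shorter map distance. If a tethered protein does nothing, we should see the control frequency.

Could the fusion hide an effect? At roughly 160 kDa, dCas9 is about six times the mass of GFP, and an immunoblot shows expression without proving function. To erase suppression, though, it would have to largely prevent Ctf19 from recruiting its partners. We are attaching it through a Flag spacer at an end known to tolerate a folded protein, and Ctf19's cohesin-loader recruitment region lies at the opposite, amino terminus. Some loss of efficiency is possible, but complete inactivation is not the likely outcome. We would simply word any negative result as applying to that tethered construct.

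What else could lower the count? Bound dCas9 might obstruct breaks or repair, but it covers only tens of bases in an interval spanning kilobases, and dCas9 alone with the same guide measures that effect. Extra kinetochore protein might also disturb meiosis generally, changing which cells yield scorable tetrads at 24 hours. That should happen without a guide too, so the no-guide strain separates it from an effect of targeting. Neither mechanism readily gives a reduction that needs both Ctf19 and the guide.

Under our supposition, then, guided Ctf19–3×Flag–dCas9 should give fewer recombinant tetrads and a shorter map distance than both its no-guide control and dCas9 alone. We should expect a partial reduction, since one tethering site need not silence the whole interval. Guided Ndc10–3×Flag–dCas9 should stay about level with its controls despite being expressed. The planned comparisons can distinguish those outcomes.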